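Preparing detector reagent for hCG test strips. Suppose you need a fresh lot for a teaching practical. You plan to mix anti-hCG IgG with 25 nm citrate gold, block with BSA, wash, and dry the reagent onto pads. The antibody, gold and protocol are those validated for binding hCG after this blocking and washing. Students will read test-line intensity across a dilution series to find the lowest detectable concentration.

1. Note what the validation covers. Unmodified antibody can be undetectable on citrate gold after an excess PEG-thiol backfill and washing, which calls for a sulfur-terminated PEG linker. Results differ between labs, so the deciding check is whether your finished particles bind antigen. This reagent has passed after its actual blocking and washing.
2. Adsorb, block and wash as written, because the validation applies to those conditions.
3. Dry the reagent onto pads and run the dilution series with the usual controls. No linker is needed.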